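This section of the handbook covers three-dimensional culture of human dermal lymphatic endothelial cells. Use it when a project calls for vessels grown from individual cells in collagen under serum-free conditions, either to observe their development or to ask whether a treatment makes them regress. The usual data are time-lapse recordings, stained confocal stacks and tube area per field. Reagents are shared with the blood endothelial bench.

Most newcomers reach for the blood endothelial five-factor medium. Used alone, it produces mainly cords that seem to fall apart instead of maturing. Step 3 matters most, and it works without VEGF-C or phorbol ester.

1. Mix cells from passages 3–9 into 2.5 mg/mL collagen I at 2 million/mL. Wait 30 minutes so that the matrix sets around them.

2. Supply the five factors by combining Medium 199, insulin-containing Reduced Serum Supplement II, FGF-2 (50 ng/mL), and SCF, IL-3 and SDF-1α (40 ng/mL each).

3. Complete the medium with forskolin (10 µM) and IBMX (100 µM), which increase cyclic AMP, the p38 inhibitor SB239063 (10 µM), and the HDAC6 inhibitor tubacin (10 µM). Apply it straight away, so that regression is opposed from the beginning.

4. Set aside factors-only gels and begin recording at seeding, because failed growth and collapse can look alike afterward. Watch for vacuoles, followed by lumens and branched networks over 48–72 hours.

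5. Exchange the complete medium at 48 hours and introduce any treatments. To show that regression is detectable, give control gels 10 ng/mL TNFα, 10 ng/mL IFNγ and 1 µg/mL thrombin for 24 hours. For protection against this challenge, substitute 10 µM TCS HDAC6 20b for tubacin and include 25 µM SB415286 to inhibit GSK3β.

6. Fix at 72 hours, since later stability is unknown. Examine CD31 confocal cross-sections to establish hollowness, and score predetermined positions to avoid selection bias.

7. Follow up negative results by removing the drugs at 48 hours and comparing treated with untreated gels. The lack of response to IL-1β, for instance, might reflect either drug protection or scarce receptors.

8. Validate any new cell source, and leave drugs out singly before shortening the recipe. The supporting work is mostly imaging from one group and does not establish that all four are required.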